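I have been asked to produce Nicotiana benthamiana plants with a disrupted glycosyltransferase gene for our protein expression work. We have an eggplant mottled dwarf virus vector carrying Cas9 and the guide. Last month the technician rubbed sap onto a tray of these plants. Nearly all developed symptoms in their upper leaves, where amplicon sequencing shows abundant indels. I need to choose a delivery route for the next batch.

My first question is whether anything stands between this vector and the plant I want to edit. With tobacco there would be a barrier, since it is hard to inoculate mechanically. I would then use it as the rootstock beneath an N. benthamiana scion, let the union heal, and inoculate the scion, because that orientation tends to edit tobacco much better than the reverse.

Here the target is N. benthamiana itself. Rubbing already gives systemic infection, and the reads confirm editing in leaves that were never rubbed. A graft would add handling and healing time without solving any problem, so I will inoculate directly.

I will rub fresh infected sap onto two leaves per plant, rinse them, and keep everything under insect-proof containment. Once young leaves show symptoms, I will sequence each target copy, divide indel reads by total reads, and culture discs from the best leaves. I will raise spare shoots, since leaf editing can overstate recovery, then genotype the plants and test them separately for virus by RT-PCR.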